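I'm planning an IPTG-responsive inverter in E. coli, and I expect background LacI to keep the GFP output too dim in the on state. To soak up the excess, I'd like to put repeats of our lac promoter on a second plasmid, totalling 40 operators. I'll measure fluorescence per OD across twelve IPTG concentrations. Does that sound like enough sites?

The count alone may not tell you. With TetR in E. coli, arrays of bare operators shift output more than arrays of intact promoters carrying just as many sites. That makes bare operators the best first bet for LacI too, but with a different repressor you should check the ranking before relying on it.

Build 40 lac operators separated by varied 10–30 bp spacers, with no sigma factor binding elements and with a terminator downstream. Put your 40-operator promoter array on the same backbone. Run your IPTG series on both, alongside the empty backbone, which can itself affect growth and fluorescence. Compare the on state, the off state and the midpoint, since brighter output may come with a loss of sensitivity.

Then make shorter and longer versions of whichever design shifts the response more. Length deserves as much attention as design: with TetR, tens of sites per plasmid can help a leaky inverter, while a few hundred can flatten it. Confirm the inserts by digest after passaging, and keep the shortest array that separates your two states adequately.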